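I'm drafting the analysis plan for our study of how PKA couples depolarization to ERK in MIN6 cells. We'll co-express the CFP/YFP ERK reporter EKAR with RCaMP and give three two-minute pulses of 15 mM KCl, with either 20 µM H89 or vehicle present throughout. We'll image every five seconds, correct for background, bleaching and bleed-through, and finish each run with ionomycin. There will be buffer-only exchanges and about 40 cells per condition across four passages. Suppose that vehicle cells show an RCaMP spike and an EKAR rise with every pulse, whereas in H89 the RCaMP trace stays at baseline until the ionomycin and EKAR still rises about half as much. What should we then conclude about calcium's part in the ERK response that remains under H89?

A flat RCaMP trace would tell us that calcium averaged over the cytosol stayed below what the sensor can resolve. Calcium at the mouth of an open L-type channel can be far higher, and calmodulin sitting there can start signalling to ERK with little change in that average. RCaMP variants also tend to have modest affinity, so a small general rise could go unseen. At 20 µM, H89 could reduce channel opening through PKA or through its other targets, and with a stimulus as mild as 15 mM KCl, it might leave enough entry to drive ERK but too little to show.

Ionomycin doesn't close that gap. It rules out a dead or absent sensor, but it floods the cell, so it says little about sensitivity near baseline. I'm less worried about the five-second interval, since a sustained rise over two minutes would span about 24 frames, although brief local events would escape us. More cells wouldn't recover those either.

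The remaining EKAR rise has its own ambiguity. Our corrections deal with bleaching and bleed-through, and the buffer exchanges cover flow and focus shifts. However, YFP is sensitive to pH and chloride, which depolarization can change in ways that buffer alone won't. Chloride entry should dim YFP and lower the ratio, making it an unlikely explanation, but a slight alkalinization could raise it. Nor can we read half the ratio change as half the pathway, because amplification could turn a small fraction of the calcium entry into a large fraction of the ERK response.

I would therefore write that the EKAR response persists under H89 without a detectable rise in bulk cytosolic calcium, and that its calcium dependence remains unresolved. I'm confident we couldn't call it calcium independent, and residual entry is my tentative guess. To decide, I'd add two conditions under H89: KCl pulses in calcium-free buffer with EGTA, applied briefly to spare the stores, and pulses with a MEK inhibitor to confirm that the rise is ERK. If both abolish it, the remaining ERK response still needs calcium entry.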